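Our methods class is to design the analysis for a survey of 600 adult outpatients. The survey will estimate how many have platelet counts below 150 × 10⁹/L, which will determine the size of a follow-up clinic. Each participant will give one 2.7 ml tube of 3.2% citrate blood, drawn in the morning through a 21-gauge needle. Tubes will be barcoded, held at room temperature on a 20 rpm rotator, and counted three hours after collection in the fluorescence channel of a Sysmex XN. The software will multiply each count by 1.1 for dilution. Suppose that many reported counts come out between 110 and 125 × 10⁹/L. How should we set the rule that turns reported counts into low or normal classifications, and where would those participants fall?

My first thought is to call anything below 150 low, which would include all these participants. But that threshold conventionally refers to EDTA blood, so I need to ask whether someone with a normal count could read 120 under this protocol.

Dilution is covered, since nine parts blood to one part citrate requires 10/9, or about 1.11. A morning draw through a 21-gauge needle is unlikely to cause a large deficit, and rotation prevents settling. The fluorescence channel distinguishes platelets well from red cell fragments, but it cannot count individual platelets within clumps.

That leaves three hours in citrate. Although citrate is used to avoid EDTA-dependent clumping, it leaves some free calcium, and platelets can form small aggregates as the sample waits. Corrected counts often run below EDTA counts and drift downward with time. I cannot rely on rotation to prevent that, or on clump flags to catch it all. Identical handling would simply make the bias consistent.

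Could the loss be large enough? A true 150 reads as 125 after a loss of 25/150, about 17%, and as 110 after a loss of 40/150, about 27%. The first seems quite plausible and the second possible, though I don't know the loss here. Since mildly low counts are normally much rarer than low-normal ones, even a modest shift could substantially inflate the clinic estimate. Equally, guessing a larger multiplier could hide real thrombocytopenia.

I would therefore set the rule from a paired pilot before the survey. About 60 outpatients, enriched for counts near the threshold, would give both a promptly counted EDTA tube and a citrate tube handled exactly as planned. I would check smears for clumps, including in the EDTA reference. The reported count corresponding to an EDTA count of 150 becomes the cutoff, with the scatter defining an indeterminate band and carried into the prevalence estimate.

Until then, I would leave 110 to 125 unclassified. I expect many of those participants to prove normal, especially near 125. I am fairly confident that the counts will run low, but much less sure by how much.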